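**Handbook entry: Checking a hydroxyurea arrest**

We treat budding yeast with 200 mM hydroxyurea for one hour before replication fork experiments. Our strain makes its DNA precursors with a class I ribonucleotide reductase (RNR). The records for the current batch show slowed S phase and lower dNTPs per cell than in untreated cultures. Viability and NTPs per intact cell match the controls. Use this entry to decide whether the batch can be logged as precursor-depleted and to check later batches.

Pool measurements reflect a balance: d[dNTP]/dt = synthesis − incorporation into DNA − other losses. When a drug slows replication but spares RNR, unused dNTPs tend to accumulate. Low readings may then come from dead cells, or from rising NTPs that depress dNTP/NTP ratios.

Our yeast depends on a class I RNR, which hydroxyurea inhibits, and this batch has steady viability and NTPs. The ordinary reading is right, so log it as depleted. Check later batches as follows.

1. **Write down the expected supply and demand.** Here synthesis falls first and forks slow in consequence, so predict lower pools.
2. **Sample several doses and times, recording viability and DNA content.** Include the mildest treatment that slows replication, because dead cells add biomass after losing their nucleotides.
3. **Filter equal cell numbers into ice-cold 10% trichloroacetic acid with 15 mM MgCl₂.** Cold acid stops metabolism before the pools can drift.
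4. **Quantify all four dNTPs and all four NTPs.** Compare summed NTPs per intact cell between cultures, since a fall would inflate the ratios and a rise would lower them.
5. **Normalize each dNTP.** With steady NTPs, calculate R = (dNTP/ΣNTP, treated) ÷ (dNTP/ΣNTP, untreated). If NTPs shift in a later batch, compare amounts per intact cell. Always record absolute amounts so that others can check the calculation.
6. **Judge the four dNTPs together.** Several marked decreases support restricted supply, whereas one modest decrease does not establish it.
7. **Inspect the DNA profiles.** Accumulation in early S phase changes average pools and can affect the apparent size of the drop.

Pool responses are mixed across laboratories, so confirm the pattern whenever you change strain or medium.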